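How much does "specific" promise? The protein c-Jun is used to flag nuclear debris in mitochondrial preparations, yet in some human cells it also belongs in mitochondria. A clean sample can therefore fail inspection, however often it is purified.

The mouse line Ucp1-CreERT2 edits genes in brown fat, but is also active in a few brain cells that routine organ checks miss. Each tool seems exclusive until someone looks more widely.

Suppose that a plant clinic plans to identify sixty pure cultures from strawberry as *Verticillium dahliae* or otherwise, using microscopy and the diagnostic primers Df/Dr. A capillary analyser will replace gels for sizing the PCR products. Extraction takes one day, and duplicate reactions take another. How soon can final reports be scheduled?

This timetable also assumes that a signal has only one source. Other fungi on strawberry are the unsearched territory, and any that give a matching product would be reported as the target. Duplicates would simply agree. Whether finer sizing separates them would have to be tested against independently named cultures.

On gels, for unexplained reasons, the lookalike *Gibellulopsis nigrescens* can give the same 490 bp Df/Dr band, as can two other *Verticillium* species. Reports on day two should therefore read "presumptive *V. dahliae*; *G. nigrescens* not excluded". Schedule final reports after sequencing each positive's ITS barcode with primers ITS1/ITS4, placing it in a tree of authenticated references, and excluding the hybrid *V. longisporum* with primers A1f/A1r.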